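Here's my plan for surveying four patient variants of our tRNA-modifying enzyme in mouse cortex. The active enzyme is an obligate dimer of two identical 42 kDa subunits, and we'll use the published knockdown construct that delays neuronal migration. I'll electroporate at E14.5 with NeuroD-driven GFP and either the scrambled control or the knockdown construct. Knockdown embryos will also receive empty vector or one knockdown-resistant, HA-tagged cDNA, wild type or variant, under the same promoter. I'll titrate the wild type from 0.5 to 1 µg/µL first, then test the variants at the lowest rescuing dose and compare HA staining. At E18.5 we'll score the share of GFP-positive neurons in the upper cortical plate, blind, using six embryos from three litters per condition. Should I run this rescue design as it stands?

The plasmids first have to reach the same cells. Co-electroporation usually gives high overlap, and any GFP-positive cells missing the cDNA would dilute wild-type and variant rescue alike. The knockdown might begin in progenitors, before NeuroD switches on the replacement, or it might delay migration through an off-target effect. Either could prevent rescue, but the wild-type titration would expose that before I spent animals on variants.

Next the resistant transcript becomes protein. Too much could let a weak variant pass as normal, which is why the lowest rescuing dose is the right one. An unstable variant could be degraded, and HA staining will help me distinguish that from protein that is present but ineffective. A tag that badly damaged the enzyme would also show up in the titration.

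Then each subunit needs a partner, which could be another introduced subunit or a residual mouse one. Could mixed dimers mislead me? A variant might poison the remaining enzyme, but it would then fail to rescue, and I would correctly call it impaired. A mouse partner might instead prop up a defective subunit, but that supply is already depleted enough to delay migration, and nothing here suggests such complementation. Dimerization limits what I can say about mechanism, without undermining the comparison with wild type.

Finally, the neurons are scored by position. GFP marks them independently of variant stability, scoring is blind, and three litters guard against one oddly staged pregnancy. Six embryos may miss subtle defects, so rescue will mean that a variant supports migration at this dose, which falls short of showing it is benign.

I am fairly confident that the design answers the survey's question, and I would run it as it stands.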